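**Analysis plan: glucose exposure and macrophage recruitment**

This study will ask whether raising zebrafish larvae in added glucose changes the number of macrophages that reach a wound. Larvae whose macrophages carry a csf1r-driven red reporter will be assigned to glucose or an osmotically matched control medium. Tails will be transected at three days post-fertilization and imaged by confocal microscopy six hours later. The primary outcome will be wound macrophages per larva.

Every red cell in the wound region will be counted as a macrophage, with no adjustment. An adjustment would be called for with mpeg1:mCherry, because that reporter also marks some tail-wound neutrophils. Work with that line should by default include a green neutrophil reporter and assign cells uniformly filled with both colors to the neutrophil total. The csf1r-driven reporter used here does not overlap with the neutrophil label at tail wounds, so a second reporter would leave the outcome unchanged.

Stacks will cover the full thickness of the tail, with identical acquisition settings and thresholds in both arms. The region will extend from the end of the caudal vascular loop to the cut surface. A scorer unaware of treatment will examine the individual slices, resolve touching cells and record each cell once.

Each larva will contribute one total, and the comparison will account for clutch. The effect of glucose will be reported as the difference in mean red-cell count, with its 95% confidence interval, and interpreted directly as a difference in wound macrophages.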